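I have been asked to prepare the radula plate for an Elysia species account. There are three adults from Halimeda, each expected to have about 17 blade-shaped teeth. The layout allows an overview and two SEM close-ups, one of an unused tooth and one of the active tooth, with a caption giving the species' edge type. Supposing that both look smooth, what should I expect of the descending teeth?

It is tempting to say that they must be smoother still. But that fills in the unseen end of a sequence by assuming that its members all started alike and changed steadily with age. If either assumption fails, younger members can't predict older ones. My two teeth would be vouching for fifteen others, and my caption could deny denticles that the animal has.

In fact, denticulation in Elysia needn't follow tooth age. A descending tooth can have it while the active tooth is smooth. The records are sparse and the cause unsettled, so I should be ready for either result.

I'll choose the panels last. First I'll scan all accessible, fully formed edges in both limbs of all three animals, tilting the apparently smooth ones and noting position, state and damage. If a radula is mixed, my close-ups will show one of each state, labelled by position, and the caption will warn against separating species on this feature alone.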